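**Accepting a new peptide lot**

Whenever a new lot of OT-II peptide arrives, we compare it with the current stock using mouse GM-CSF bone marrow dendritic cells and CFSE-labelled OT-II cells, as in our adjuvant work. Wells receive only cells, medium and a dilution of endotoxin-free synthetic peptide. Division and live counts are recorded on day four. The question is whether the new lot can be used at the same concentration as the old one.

Direct comparison of proliferation is standard, but misleads when TLR7 or TLR9 agonists induce nitric oxide and prostaglandin E2, which must then be blocked together. These wells contain no agonist, so compare directly without inhibitors.

1. Titrate both lots on one dendritic cell preparation, because preparations vary.
2. Set the undivided gate on peptide-free wells, which define background.
3. Fit division against concentration and compare half-maximal doses, because saturation hides potency differences.
4. Accept the lot if the curves agree within normal assay variation, since it then needs no dose adjustment.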